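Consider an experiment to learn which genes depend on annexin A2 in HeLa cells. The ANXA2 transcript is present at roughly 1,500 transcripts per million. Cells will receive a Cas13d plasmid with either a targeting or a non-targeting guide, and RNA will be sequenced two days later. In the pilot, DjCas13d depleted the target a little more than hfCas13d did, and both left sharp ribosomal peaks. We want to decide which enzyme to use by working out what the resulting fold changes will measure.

Let B be a gene's true log fold change from losing ANXA2. Cas13d bound to its target also cuts bystander RNAs, so let C represent that damage and the cell's response to it. Expression from the plasmid contributes a background E. As a rough model:

Targeting sample = baseline + E + B + C.

Non-targeting sample = baseline + E, because the enzyme stays inactive.

The measured difference is therefore B + C. Replication reduces noise but leaves C, and sharp ribosomal peaks do not show that C is small.

Two things largely govern C: how much enzyme the target activates, and how readily that enzyme cuts bystanders. ANXA2 is abundant, so we must act on the second. DjCas13d can disturb hundreds of genes here, while hfCas13d usually disturbs far fewer. Similar knockdown leaves B nearly unchanged, so we should sequence hfCas13d with both guides.

Reports from different labs conflict, so check locally. For an untargeted fluorescent reporter, B should be zero. A targeting-to-non-targeting signal ratio reproducibly below one at 24 to 48 hours therefore suggests collateral cleavage. A normal ratio proves less, so confirm key hits without Cas13.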